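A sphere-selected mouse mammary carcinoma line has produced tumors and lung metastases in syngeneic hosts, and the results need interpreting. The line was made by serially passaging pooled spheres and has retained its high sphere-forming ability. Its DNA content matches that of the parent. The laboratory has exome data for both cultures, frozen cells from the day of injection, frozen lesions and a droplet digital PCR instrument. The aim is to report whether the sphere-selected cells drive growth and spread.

Establish which lineage occupies the lesions before assigning it any behavior. Pooled spheres can carry parental-like cells through months of passage while the culture keeps its trait. Those passengers can then generate almost all the tumor tissue, which neither tumor size nor nodule counts would reveal.

1. Choose inherited markers. Use the exomes to find a candidate variant specific to the selected lineage, and another shared by all the cancer cells but absent from the host. Genotype clones to establish which cells carry each variant and at how many copies, and check their sphere formation. If no distinguishing variant exists, consider repeating the experiment with characterized, barcoded clones.

2. Assay the injection batch by digital PCR. Divide each variant's concentration by its copies per carrier cell. The selected fraction is the corrected lineage-specific value divided by the corrected shared value. Run known mixtures to establish accuracy and the detection limit.

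3. Extract DNA separately from every primary tumor, recurrence and metastasis that can be dissected. Pooling would let a large lesion conceal the origins of smaller ones.

4. Calculate the same fraction for each lesion and set it beside the starting value. This comparison matters most. Keep the shared cancer variant as the denominator, because an ordinary reference gene also counts host cells and would make stromal infiltration look like depletion.

5. Confirm ancestry at an independent locus, ideally one specific to the parental-like cells. Chromosome loss can erase a marker even when its lineage survives.

Assign each lesion to the populations detected in it. If composition cannot be measured, state that the mixed culture formed tumors of undetermined cellular origin.

A reduced share means that the selected lineage competed poorly under these conditions. It does not show that sphere-forming cells are generally less tumorigenic. Finding out whether they can establish tumors unaided requires isolating them, confirming sphere formation and implanting them on their own.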